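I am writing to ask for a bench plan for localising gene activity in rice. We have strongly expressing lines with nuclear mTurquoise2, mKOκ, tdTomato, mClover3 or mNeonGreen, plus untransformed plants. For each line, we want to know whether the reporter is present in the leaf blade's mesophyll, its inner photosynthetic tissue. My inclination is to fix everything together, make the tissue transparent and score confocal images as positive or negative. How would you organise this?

Divide the lines by reporter, because one shared preparation can make positive rice mesophyll look negative.

1. Image mNeonGreen live. After fixation and clearing in ClearSee it is barely detectable in this tissue, even with scraping or overnight fixation. Scrape the upper face of a 4 cm segment two or three times with a razor and mount it in phosphate-buffered saline (PBS), scraped face towards the objective. Confirm that mesophyll survives, and use scraped wild type to recognise autofluorescence.
2. Scrape mClover3 leaves and fix them for three hours. The signal is then strong, though whether all of it survives is unsettled.
3. Fix mTurquoise2, mKOκ and tdTomato for 1.5 hours, which keeps them bright.

For fixation, put 5 mm segments in fresh 4% formaldehyde with 0.1% Silwet L-77 under vacuum at room temperature. Release and reapply the vacuum five times initially, then every 15 minutes. Wash twice in PBS for one minute each. Agitate gently in ClearSee (10% xylitol, 15% sodium deoxycholate and 25% urea, all w/v) for four days to four weeks, changing it every one to three days. Score each line against identically prepared wild type.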